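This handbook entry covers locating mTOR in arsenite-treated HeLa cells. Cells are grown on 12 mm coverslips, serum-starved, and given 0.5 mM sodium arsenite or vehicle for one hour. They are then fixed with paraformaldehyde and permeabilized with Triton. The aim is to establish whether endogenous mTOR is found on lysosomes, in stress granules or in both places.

1. Prepare two identical coverslips per condition, because you need two rabbit mTOR antibodies that reveal different pools.
2. Label the first with Cell Signaling 7C10 and LAMP1. This shows lysosomal mTOR but can miss granules.
3. Label the second with Santa Cruz sc-1549-R and G3BP1. This shows granule mTOR but alone can falsely suggest that lysosomes have lost it.
4. Report compartment-to-cytoplasm ratios separately, because intensities from different antibodies are not comparable.
5. Include mTOR-depleted cells for both stains, because the selectivity evidence is qualitative and cross-reactivity remains possible.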